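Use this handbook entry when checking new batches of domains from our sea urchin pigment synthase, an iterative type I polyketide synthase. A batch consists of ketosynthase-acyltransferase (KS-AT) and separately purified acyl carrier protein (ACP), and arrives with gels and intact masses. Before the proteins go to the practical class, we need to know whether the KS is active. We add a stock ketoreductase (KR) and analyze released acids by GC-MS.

1. Set up *E. coli* holo-ACP and urchin holo-ACP in parallel, each at 100 µM. An excised carrier can load properly but yield nothing, so using it alone could condemn good KS. Rescue is unproven for urchins, and this pair tests it.
2. Confirm KS priming and loading of both carriers by mass, since either failure also gives a blank.
3. Add KS-AT and KR (5 µM each), acetyl-CoA and malonyl-CoA (50 µM each) and NADPH (4 mM) in pH 7.5 phosphate assay buffer. Allow three hours at room temperature for product to form.
4. Free the bound acids with 0.35 M KOH (65 °C, 20 minutes). Acidify, extract, dry and silylate to make them volatile.
5. Look for 3-hydroxybutyrate and longer products, because nonreducing synthases may extend before reduction. Include an inactive KS mutant to expose host contamination.
6. Pass the KS if either carrier gives KS-dependent product. Otherwise, hold the batch, check the KR on both acetoacetyl-ACPs and try the whole synthase, because the KS fragment may itself be unsuitable.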